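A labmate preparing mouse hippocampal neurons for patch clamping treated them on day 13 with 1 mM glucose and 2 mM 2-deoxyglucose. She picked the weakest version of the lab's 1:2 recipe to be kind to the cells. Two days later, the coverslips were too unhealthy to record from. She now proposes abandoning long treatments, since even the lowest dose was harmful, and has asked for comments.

Such losses can arise when an inhibitor competes for already scarce glucose. At 1:2, the most dilute recipe can be the harshest, while 10/20 mM can leave survival at control levels.

She should compare 10/20, 5/10, 2/4 and 1/2 mM over 48 hours, each against matching glucose with mannitol replacing 2-deoxyglucose. Glucose-only wells matter too, because the evidence is thin and 1 mM may itself harm neurons. After counting dead fractions across independent preparations, she should take a mixture without excess death, confirm survival beyond two days, and check that NADH/NAD+ falls.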